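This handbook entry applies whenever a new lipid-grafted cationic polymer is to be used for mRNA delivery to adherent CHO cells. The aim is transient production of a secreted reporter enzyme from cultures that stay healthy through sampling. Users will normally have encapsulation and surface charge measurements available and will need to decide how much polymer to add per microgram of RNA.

Check particle size and viability before adopting a low ratio. In adherent lung cancer lines, C14-PEI at ratio 4 forms micron-sized aggregates that are harsher and much brighter than ratio 8 particles. Other polymers and CHO cells require their own test.

1. Prepare the lowest ratio that binds nearly all RNA, plus twofold and fourfold higher ratios. Fix the RNA dose so that conditions are comparable.
2. Measure diameter after complexation and in medium, because aggregates can show near-complete encapsulation and about +40 mV.
3. Assay viability and enzyme output with medium-only, untreated and polymer-only controls, because strong output can accompany damage.
4. If leaner mixtures are larger and more toxic, increase the ratio first. Acidic mixing also rescues C14-PEI, but at a greater cost in expression.
5. If all are dispersed and toxicity rises with polymer, including polymer alone, use less, since the dose is responsible.
6. If all aggregate or harm cells, alter the mixing or dose and repeat, since none is usable.
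7. Adopt the lowest dispersed, tolerated ratio that yields enough enzyme.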